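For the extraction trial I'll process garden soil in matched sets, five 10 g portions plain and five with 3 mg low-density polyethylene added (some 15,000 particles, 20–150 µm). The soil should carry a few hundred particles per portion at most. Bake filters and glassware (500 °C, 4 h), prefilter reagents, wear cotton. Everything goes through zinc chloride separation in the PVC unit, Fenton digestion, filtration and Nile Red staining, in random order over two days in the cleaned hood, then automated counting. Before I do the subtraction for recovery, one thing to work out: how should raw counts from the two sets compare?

Let's put the sizes side by side. A plain portion holds at most a few hundred particles, and a spiked portion holds those plus about 15,000. We can check that figure: 3 mg divided by 15,000 is 0.2 µg per particle, equivalent to a polyethylene sphere about 75 µm across, which fits the stated range.

Now we add contamination. The PVC unit could shed fragments, and some particles could settle from the air. To shift apparent recovery by even ten percentage points, these would have to add about 1,500 more particles to each spiked portion than to each plain one. With baked glassware, filtered reagents, cotton clothing and a clean hood, we would roughly expect tens to perhaps hundreds per run. Both sets pass through the same unit in random order, so that contribution should be similar and largely subtract out. The same applies to soil organic matter that survives Fenton digestion and takes up Nile Red.

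Carryover is a little different, because it moves particles from spiked portions into plain ones. If 1% of a spike stayed in the unit and emerged in the next run, it would add 150 particles. We might notice that in a plain count, but it would change calculated recovery by only about one percentage point. Thorough rinsing between runs is sufficient.

Could we lose enough spike to close the gap? Polyethylene floats readily in zinc chloride, withstands temperature-controlled Fenton treatment and stains well. Some will stick to walls, and small or touching particles will be undercounted, but even 50% recovery leaves 7,500.

We should therefore see spiked counts far above plain counts, roughly 8,000 to 14,000 against a few hundred, a difference of some tens of times with no overlap between the sets. We can go ahead and subtract the plain mean from the spiked mean, then divide by the number added.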